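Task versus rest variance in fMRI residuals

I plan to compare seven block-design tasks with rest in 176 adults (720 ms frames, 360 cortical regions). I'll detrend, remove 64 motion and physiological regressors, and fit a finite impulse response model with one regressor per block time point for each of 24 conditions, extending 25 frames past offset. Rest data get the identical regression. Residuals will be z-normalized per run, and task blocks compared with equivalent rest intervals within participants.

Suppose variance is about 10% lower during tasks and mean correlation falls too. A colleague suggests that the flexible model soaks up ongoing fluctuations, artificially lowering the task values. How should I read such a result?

A finite impulse response model does remove ongoing fluctuations. Averaging over n blocks removes roughly 1/n of their variance, or 25% with four repeats and 50% with two. That exceeds the reported effect, so it would matter greatly if rest were untreated. However, rest receives the same design and loses the same degrees of freedom. Turning a shared 25% loss into a 10% gap would require the task loss to reach about 33%. With matched intervals, that needs substantially different temporal structure or activity locked to the blocks, and the latter is the evoked response the model is meant to remove. Trial-to-trial variation in that response remains and tends to raise task variance.

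Normalization sets a separate limit. Each run has total variance of one, so block variance is expressed relative to the whole run, including its breaks. Uniform scaling leaves correlations unchanged and cannot by itself make blocks quieter than the surrounding frames.

The result is best read as a real reduction in relative residual BOLD variability and in interregional correlation during task blocks. The identical rest regression already controls for the colleague's concern. The 10% describes normalized variance, and an absolute figure would require the unscaled residuals.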